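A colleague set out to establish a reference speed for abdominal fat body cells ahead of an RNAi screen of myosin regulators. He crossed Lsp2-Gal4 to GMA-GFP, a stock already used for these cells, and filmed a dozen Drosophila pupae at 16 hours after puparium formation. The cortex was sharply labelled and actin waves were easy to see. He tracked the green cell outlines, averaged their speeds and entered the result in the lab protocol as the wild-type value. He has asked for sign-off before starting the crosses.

I would not approve that value as wild type. GMA-GFP itself changes the speed of these cells, apparently reducing it. His images offer little reassurance, because it does so without the dense stable meshwork, bundles and circular structures seen when Utrophin-GFP slows them. Earlier use of the stock does not settle the matter, and with every pupa labelled he has no way to see the shift.

He should rebuild the screen around LifeAct-GFP, which leaves speed without significant change under this driver, and then establish the reference properly.

This takes two Lsp2-Gal4 genotypes, one with nuclear mCherry only and one that also carries LifeAct-GFP. He should start with about 20 pupae of each at his present stage and record three hours on a low-power widefield system. Both sets must cover the abdomen at the same frame interval. With frames 90 seconds apart, he can expect around 2.3 µm/min, whereas five-minute spacing will read lower.

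Next he should make Z projections, track nuclei automatically, discard tracks shorter than 90 minutes and correct mistakes. Each speed is the path length over the elapsed time, and each pupa contributes one average. Dividing the reporter mean by the control mean and subtracting one gives the fractional bias, whose confidence interval must treat pupae as the replicates. Even a modest bias matters when a true hit may differ by only 15%.

Finally, he should image horizontally moving cells on the confocal at 30-second intervals for 20 minutes. I will sign off if the bias is acceptably small and he sees about two rear-peaking waves per cell, with a meshwork that shifts and leaves part of the cortex uncovered.

If he can manage only one genotype, it should be LifeAct-GFP, with speeds labelled as those of reporter-expressing cells. It has not been proved inert, and a different insertion, fluorophore, driver or tissue would need checking again.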